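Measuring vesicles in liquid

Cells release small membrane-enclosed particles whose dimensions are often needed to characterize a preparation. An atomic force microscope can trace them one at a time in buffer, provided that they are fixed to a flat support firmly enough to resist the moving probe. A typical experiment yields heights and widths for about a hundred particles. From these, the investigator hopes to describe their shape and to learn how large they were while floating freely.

The support determines both which vesicles are seen and how flat they lie. EDC/NHS coupling to a carboxyl/methyl monolayer on gold sounds mild, yet it can capture fewer vesicles, flatten them more and roughly halve their apparent size. Rupture or selective capture may be responsible, and a volume calculation reverses neither.

Begin instead with fresh mica. Incubate it successively with 0.01% poly-L-lysine, 0.2% glutaraldehyde and vesicles in amine-free buffer, for 30 minutes apiece with PBS rinses. Image under PBS in tapping mode within a day. From height H and tip-corrected diameter D, estimate the free diameter as (D²H)^(1/3).

Examine H/D as a function of that diameter, since a mean can hide flattened large vesicles among round fragments. Verify the sizes by electron microscopy of the same stock, and change supports if coverage is poor and large particles are absent. This verification matters because the recommendation rests on little evidence, which does not separate substrate, wettability and linker effects. Always describe shape as immobilized, since H/D is only about 0.6–0.7 even on coated mica.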